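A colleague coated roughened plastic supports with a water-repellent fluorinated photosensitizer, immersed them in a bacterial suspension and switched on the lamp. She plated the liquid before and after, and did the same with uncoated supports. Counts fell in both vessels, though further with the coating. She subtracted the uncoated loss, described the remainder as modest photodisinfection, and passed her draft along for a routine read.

The subtraction may understate her result. Such a coating can nearly eliminate cell loss to rough plastic, so she may have deducted a background that her coated vessel lacks. Evidence for this is narrow, and she should check by running both surfaces lit and dark, in triplicate. With L = log10(initial count / final count), the effect is [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)]. If coated supports lose almost nothing in darkness and the bare runs agree, photosensitization deserves essentially the whole reduction.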